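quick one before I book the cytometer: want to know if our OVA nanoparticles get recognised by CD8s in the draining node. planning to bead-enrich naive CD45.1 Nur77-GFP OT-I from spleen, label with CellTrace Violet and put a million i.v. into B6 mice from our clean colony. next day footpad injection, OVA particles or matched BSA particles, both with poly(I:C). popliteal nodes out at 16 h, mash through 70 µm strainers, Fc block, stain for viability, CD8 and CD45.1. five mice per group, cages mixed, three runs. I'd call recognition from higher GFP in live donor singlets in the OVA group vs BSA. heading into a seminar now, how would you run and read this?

Starting with numbers, if roughly a tenth of your million cells engraft and around one percent of those sit in a popliteal node, I'd expect on the order of a thousand donors, more once poly(I:C) boosts recruitment. That is enough for a GFP distribution if you acquire the whole node. So many OT-I could compete for scarce antigen, but that should shrink the responding fraction without erasing it.

Could inflammation raise GFP by itself? Nur77 mainly reports TCR signalling, and the BSA group gets the same adjuvant, so that seems covered. Timing also works, since drainage and cross-presentation can occur within hours, GFP builds over several more, and division generally takes over a day. CellTrace Violet should still be a single peak.

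What worries me is where the responding cells are at 16 hours. T cells that find antigen spend much of the first day in stable contacts with dendritic cells, each lasting hours. Mashing releases free lymphocytes well but dendritic cells poorly, so engaged OT-I can stay on the strainer with the stroma. Those that come through still attached are then removed by your singlet gate. This loss falls specifically on responders in the OVA group, leaving mostly newcomers and cells that haven't met antigen. With only about a thousand donors, good recognition could look like fewer cells with nearly unchanged GFP.

I'd book it with two changes. First, digest both groups' nodes with collagenase and DNase for about 20 to 30 minutes, then pipette and stain in cold EDTA buffer to separate conjugates. That is too brief for much new GFP to mature. Second, add counting beads and compare donor numbers per node, checking CD45.1 events outside the singlet gate too. Higher GFP with OVA would then be good evidence of recognition, whereas flat GFP with missing donors would be inconclusive. I'm fairly confident about the direction of this bias, though less sure of its size.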